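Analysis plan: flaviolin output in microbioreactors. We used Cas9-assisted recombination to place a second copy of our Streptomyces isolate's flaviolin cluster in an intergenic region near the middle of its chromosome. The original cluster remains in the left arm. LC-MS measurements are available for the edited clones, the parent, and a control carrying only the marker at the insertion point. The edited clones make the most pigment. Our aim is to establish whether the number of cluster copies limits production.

These strains cannot settle the question, because the edit added a copy and gave it new surroundings. The marker control accounts only for the marker and the disrupted site.

The primary comparison will therefore use a new strain whose only cluster sits at the insertion point. We will delete the original, including its regulatory genes, confirm that production stops, and introduce the same insert. After verifying sequence, location and copy number, we will culture several independent clones of every genotype together.

Let E be the marker-control titer, R the relocated-copy titer, and D the two-copy titer. We will report R − E as the effect of moving the cluster and D − R as the effect of also having the original, each with its uncertainty. If R matches E and D exceeds both, dosage is supported. If R matches D, moving suffices, although precursors might cap both. An intermediate R suggests that both contribute.

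Evidence for location effects in native producers is thin and mixed. Relocation may deliver the entire gain or none, so anyone using another isolate should repeat this comparison.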